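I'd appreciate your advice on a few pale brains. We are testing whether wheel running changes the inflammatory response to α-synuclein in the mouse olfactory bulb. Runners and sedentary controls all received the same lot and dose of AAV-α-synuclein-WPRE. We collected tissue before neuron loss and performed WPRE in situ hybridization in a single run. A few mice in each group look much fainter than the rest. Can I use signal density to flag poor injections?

Every mouse received the same protein-coding construct, so density is a reasonable delivery check here. It becomes misleading when a coding vector is compared with one lacking an open reading frame. That kind of control tends to give weak puncta instead of filled cells despite good delivery, probably because its RNA is handled differently. Your sedentary controls make the same transcript as your runners, so you can proceed with ordinary densitometry.

Code the slides to hide group identity, and image them with fixed settings that avoid saturation. Outline the bulb at matched levels, subtract background, and average the sections to obtain one value per mouse. Apply your usual low-signal criterion to all animals, fixing it before you look at the inflammation data.

For each flagged mouse, inspect the needle track and label placement, and use a positive-control probe on an adjacent section to rule out poor RNA preservation. If the tissue and assay are sound, treat the faint signal as a likely poor injection. Report the exclusions for each group.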